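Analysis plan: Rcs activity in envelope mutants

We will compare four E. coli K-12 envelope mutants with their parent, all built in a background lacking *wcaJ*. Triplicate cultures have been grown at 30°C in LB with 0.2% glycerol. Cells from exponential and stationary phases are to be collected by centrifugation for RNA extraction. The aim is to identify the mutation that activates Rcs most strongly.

Harvesting needs special care when strains make colanic acid. Cells that keep this polymer anchored can look barely mucoid despite strong expression, and they can stay suspended during a spin and be poured away. These strains all lack *wcaJ*, which is required to start colanic acid synthesis, so they have none to anchor.

We will therefore pellet the cells as usual. We will measure *rprA* by RT-qPCR, normalize to 16S rRNA and then to the parent, and rank the mutants separately for each growth phase.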